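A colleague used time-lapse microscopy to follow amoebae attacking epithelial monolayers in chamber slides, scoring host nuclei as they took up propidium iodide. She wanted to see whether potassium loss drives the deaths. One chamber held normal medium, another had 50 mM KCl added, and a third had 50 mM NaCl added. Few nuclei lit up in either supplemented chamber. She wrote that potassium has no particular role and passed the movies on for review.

Most people would first score more fields, but extra counting helps little when both treatments are near maximal protection. NaCl can inhibit amoebic killing whatever the readout.

She should instead image twofold series, about 1.5–50 mM added cation, of KCl, potassium sulfate, NaCl and choline chloride. After subtracting salt-matched deaths without amoebae, she should normalize one-hour counts to killing in normal medium and fit each curve's half-inhibitory concentration. If both potassium salts share a midpoint reliably below those of the controls, the protection is selective after all.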